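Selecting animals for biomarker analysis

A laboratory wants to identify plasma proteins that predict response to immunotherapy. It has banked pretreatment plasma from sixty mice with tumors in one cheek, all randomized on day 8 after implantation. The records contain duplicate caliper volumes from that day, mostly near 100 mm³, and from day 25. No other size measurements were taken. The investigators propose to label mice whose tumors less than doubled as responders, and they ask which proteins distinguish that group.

The response labels must be replaced first. An early cheek reading of 100 mm³ may consist almost entirely of normal tissue, however carefully repeated. A supposed responder could therefore have a tumor that grew tenfold, or one that never established.

Discard the doubling rule and retain all randomized mice. Model absolute day 25 volume against treatment, protein level and their interaction, which tests whether the protein predicts benefit. This fallback is reasonable but unvalidated. Confirm candidates in a cohort with baseline and follow-up CT, measuring each tumor by automated subtraction of the mirrored healthy cheek.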